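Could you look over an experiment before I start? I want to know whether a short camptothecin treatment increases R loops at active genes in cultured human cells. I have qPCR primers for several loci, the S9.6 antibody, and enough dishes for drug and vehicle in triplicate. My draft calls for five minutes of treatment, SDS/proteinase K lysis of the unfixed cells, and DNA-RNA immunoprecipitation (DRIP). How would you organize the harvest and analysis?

Your draft could report no change at genes where R loops really rose. Camptothecin traps topoisomerase I on cut DNA, and SDS denatures it before it can reseal. The permanent nicks probably let nearby hybrids unwind during extraction. Vehicle cells have few such nicks, so the loss does not cancel.

The essential change is a recovery before lysis.

1. End the pulse by removing the drug and rinsing with warm PBS.
2. Incubate every dish, including vehicle, in drug-free medium for 15 minutes at 37°C.
3. Aspirate, add room-temperature SDS/proteinase K buffer, and scrape.
4. Add a hybrid-containing spike-in before immunoprecipitation. Divide each locus's percent input by the spike-in's, then divide treated by vehicle.

Neither the spike-in nor an RNase H control detects hybrids lost during extraction.

The interval rests on selected loci in human cancer lines, so pilot it against immediate lysis, expecting larger gains after recovery. Report both pulse and recovery times. Hybrids can shift during the wait, so for exact timing, crosslink and immunoprecipitate catalytically inactive RNase H1 (R-ChIP).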